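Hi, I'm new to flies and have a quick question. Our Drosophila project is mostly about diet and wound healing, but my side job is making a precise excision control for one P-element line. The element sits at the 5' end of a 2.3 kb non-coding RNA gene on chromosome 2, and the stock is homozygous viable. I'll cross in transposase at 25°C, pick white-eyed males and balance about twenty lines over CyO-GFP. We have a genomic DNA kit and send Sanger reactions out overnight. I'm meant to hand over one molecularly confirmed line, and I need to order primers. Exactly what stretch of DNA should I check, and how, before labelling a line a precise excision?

White eyes tell you only that the element's white marker has stopped working or gone. Internal deletions, leftover P ends and flanking deletions can all look the same. Some footprints are too small to see on a gel, so you need sequence. The insertion duplicated 8 bp of target DNA, and a precise event leaves just one copy.

The balancer matters because CyO-GFP carries its own copy of your gene. In a balanced fly, a deletion that removes a primer site would leave only the balancer to amplify, giving you a perfect wild-type read. Homozygotes avoid this, and since the starting stock is homozygous viable, a clean excision should yield them.

Transposase also does more than remove the element. It can reinsert it nearby, and the break it leaves is repaired by copying from the sister chromatid or homologue, sometimes bringing in neighbouring variants or errors. A short amplicon would establish that the junction is restored while missing a change further along the gene. Such changes are a minority risk, but in a non-coding RNA you have no reading frame to help judge them, and the promoter is right beside the break. At only 2.3 kb, covering everything costs a few extra reads.

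Your temperature and DNA kit are fine for this, and twenty lines will probably be enough. Natural polymorphisms could look like damage against the reference genome, so the original stock is the useful comparison.

Use homozygous, straight-winged, GFP-negative flies. Order primers for overlapping 700 bp amplicons covering the whole gene, from 1 kb upstream of the insertion to 500 bp beyond the 3' end. Screen with the amplicon spanning the insertion, then Sanger-sequence the entire stretch in your candidate and the original stock. Label it precise if they match, apart from losing the element and one 8 bp copy. That confirms this locus with high confidence.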